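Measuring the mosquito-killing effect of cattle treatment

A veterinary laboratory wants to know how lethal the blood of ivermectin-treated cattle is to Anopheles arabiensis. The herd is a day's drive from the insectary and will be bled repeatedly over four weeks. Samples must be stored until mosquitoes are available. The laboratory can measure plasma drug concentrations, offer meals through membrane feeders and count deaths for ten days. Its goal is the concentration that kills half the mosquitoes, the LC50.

The most important decision is to restore red cells before feeding. At equal ivermectin concentrations, plasma kills fewer An. dirus than whole blood does, but more An. minimus. This reversal is unexplained, so neither species supplies a correction for An. arabiensis. Normal feeding and healthy controls cannot exclude the bias. Freezing whole blood is no solution, because mosquitoes may largely refuse it.

1. Separate and freeze plasma at collection.
2. Offer newly emerged adults 5% multivitamin syrup with 5% sucrose for 48 hours, then 10% sucrose alone, changing the cotton daily. Brief supplementation appears to improve control survival, whereas prolonged supplementation can inflate the LC50. Initially keep some of the cohort on sucrose only.
3. Give only water for 16–20 hours before feeding at 5–7 days old.
4. Add fresh, compatible, drug-free red cells to the thawed plasma to reach the cattle hematocrit of about 0.35. Meal concentration is plasma concentration × 0.65.
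5. For spiked meals, dilute the DMSO stock in compatible plasma in amber glass, then add one part to 99 parts blood. Saline dilutions in plastic can lose much of the drug.
6. Pilot concentrations spanning the response. Compare reconstituted and fresh blood at matched, partly lethal concentrations, since their equivalence is unproven.
7. Feed the samples and drug-free controls. Keep engorged females on 10% sucrose and score deaths for ten days.
8. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is meal concentration, b is estimated baseline mortality and h is the slope.

These choices rest on limited evidence from spiked meals in two other species, and the survival benefit is uncertain. Use the sucrose-only group to confirm that your syrup keeps b low without materially moving the LC50.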